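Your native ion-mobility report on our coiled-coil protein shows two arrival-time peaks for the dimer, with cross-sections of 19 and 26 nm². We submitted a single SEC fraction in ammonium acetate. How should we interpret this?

The likeliest explanation is that one solution dimer gives two shapes in the gas phase. Coiled coils often fold up as they lose solvent, so the 19 nm² population is probably collapsed, while the 26 nm² population retains more of the rod or has been stretched by charge repulsion. Less likely, the chains already fold back into a short four-helix dimer in solution and open up in the instrument. The two peaks alone are not evidence for two conformations in solution, although a single SEC fraction doesn't exclude that either.

These checks would help separate the possibilities, and the first two need only the existing data:

- Compare charge states. Compact ions at low charge and extended ions at high charge would fit a gas-phase effect. Charge reduction with a little triethylammonium acetate should then favour the compact form.
- Confirm that both peaks are dimer. A dimer with an even charge overlaps in m/z with a monomer of half that charge, and any dimer can overlap with a tetramer. Odd charge states exclude monomer, while intervening peaks reveal tetramer. A wrong assignment would also make the cross-section wrong.
- Ask us for a rerun with the gentlest source settings, followed by a collision voltage ramp. If the 26 nm² peak grows with activation, it is probably an unfolding product.
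- Calculate a cross-section from your structure or AlphaFold model with IMPACT or Collidoscope, allowing for the drift gas. A value near 26 nm² suggests a surviving rod, while a much larger one suggests that both forms have compacted. Both readings assume a rod in solution, which neither model establishes.

If the solution shape matters to your biology, test it with SEC-SAXS, ideally in both your usual buffer and ammonium acetate. A good fit to a single rod would argue against a substantial compact population. For a single species, half the expected length and a cross-sectional radius of roughly 10 to 14 Å, against 8 to 9 Å for two helices, would suggest folded-back chains. A poor fit, especially with a predicted hinge, would justify FRET or DEER between the ends.

For now, I'd report a dimer with compact and extended gas-phase conformers, and avoid treating the peak areas as solution populations.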